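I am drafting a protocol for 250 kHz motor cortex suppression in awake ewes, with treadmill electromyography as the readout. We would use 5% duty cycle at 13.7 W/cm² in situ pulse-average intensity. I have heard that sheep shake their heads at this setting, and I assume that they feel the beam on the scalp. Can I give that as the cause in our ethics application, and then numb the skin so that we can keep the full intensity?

No, scalp sensation is only a candidate explanation. Most awake ewes do shake their heads or make sudden movements at that setting, but audible pulsing could be startling them instead, and numbing would leave that untouched. The behavior does not establish pain either. Even its dependence on intensity rests on informal observation without shams.

In the application, write: "Awake ewes commonly show disturbance at this intensity. The cause is undetermined, and we will adjust the dose individually."

Build the protocol on that adjustment, which works. Apply about ten seconds of your pulsing to each ewe, lower the intensity if she reacts, and repeat until she is undisturbed. Give 5 W/cm² in situ as the expected dose, without calling it a limit. Suppression of roughly 5% remains measurable at tolerated doses, though equivalence to the full dose is unproven.

Should you later need more intensity, seek approval for brief, randomized sham, tolerated and original exposures, filmed and scored blind. For this application, drop the numbing and use individually tolerated doses.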